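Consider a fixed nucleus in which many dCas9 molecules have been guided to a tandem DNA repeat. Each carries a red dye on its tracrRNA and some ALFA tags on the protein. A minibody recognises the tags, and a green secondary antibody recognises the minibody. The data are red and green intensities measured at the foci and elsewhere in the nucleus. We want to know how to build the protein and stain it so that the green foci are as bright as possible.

The usual approach keeps tag arrays short to protect dCas9, but three tags per end gives up about half the available signal. To see why, follow the light.

Let a focus contain N bound complexes, each recruiting F green dyes. After background subtraction, green intensity is proportional to N × F, and red intensity is proportional to N. Dividing cancels N and leaves a measure of F:

Relative signal = (green foci − green background) / (red foci − red background).

F depends mainly on tag count. It barely changes from one tag to three adjacent tags, possibly because antibodies obstruct one another, then grows almost proportionally up to twelve. Hence six per end gives about twice the signal of three per end. Short linkers leave F essentially unchanged.

Visible brightness also depends on N, however. At twelve tags per end, labelling weakens and background rises, possibly because dCas9 is impaired. Since the ratio cancels N, it could hide such a failure. The procedure follows from these points.

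1. Place six ALFA tags before dCas9 and six after it, separated by five-residue glycine-serine linkers, and finish with a histidine tag.
2. Bind the complex, made with Atto550 tracrRNA, then wash, post-fix and block.
3. Add minibody (1:500 in 1% BSA/PBS) for one hour at 37°C in a humid chamber, and wash three times for five minutes in PBS.
4. Add Alexa 488 anti-rabbit (1:100) for one hour at 37°C, then wash, dehydrate, air-dry and mount with DAPI.
5. Confirm overlap of the colours, and titrate antibodies against a no-guide control.
6. At matched protein concentrations, compute the ratio for 25 to 50 nuclei per construct, with background from focus-free nuclear regions. Assess absolute brightness and background alongside it.

The dependence on tag count is empirical and known only for an abundant plant repeat, so use step 6 to verify it on your target.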